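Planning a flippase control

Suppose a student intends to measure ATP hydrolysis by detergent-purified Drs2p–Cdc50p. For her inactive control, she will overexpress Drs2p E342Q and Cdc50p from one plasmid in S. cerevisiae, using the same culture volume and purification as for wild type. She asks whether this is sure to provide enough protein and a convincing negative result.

An ATPase reading reflects how much complex is present, how fast it works, and any background hydrolysis. A good control removes the activity while preserving the amount.

E342Q does this in the student's system. It disrupts dephosphorylation, yet purifies with Cdc50p at wild-type levels, so she can expect a full yield. The conventional phosphorylation-site mutant, D560N, would leave her with very little of either subunit, for reasons that remain unknown.

She should not expect a reading of zero, however. Some hydrolysis persists, probably from a contaminating ATPase. She must therefore assay matched amounts of each preparation with and without the activator PI4P, keeping phosphatidylserine in every tube. Wild type responds to PI4P, while E342Q shows no detectable response.

For a different flippase or host, neither mutant's yield could be assumed, and she would first compare both with wild type for expression and purified yield of both subunits. For Drs2p–Cdc50p overexpressed in yeast, she should proceed at the normal culture volume and report the PI4P-dependent rate.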